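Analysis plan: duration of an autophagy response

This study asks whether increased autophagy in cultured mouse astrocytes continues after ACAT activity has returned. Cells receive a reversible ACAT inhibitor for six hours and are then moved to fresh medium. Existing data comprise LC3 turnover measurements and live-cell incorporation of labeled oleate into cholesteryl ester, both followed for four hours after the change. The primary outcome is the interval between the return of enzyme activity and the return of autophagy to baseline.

Oleate counts arise when active ACAT joins labeled fatty acid to cholesterol in the surrounding membrane. During inhibition, that cholesterol pool grows. After washout, even partly recovered enzyme can therefore match vehicle, and further recovery produces an overshoot. Dating recovery from these counts would lengthen our interval and could make lingering inhibition look like a lasting autophagy response. Adjustment for total cholesterol would miss the local increase.

Enzyme recovery will therefore be measured at a fixed excess of cholesterol.

1. Triplicate treated and vehicle wells in six-well plates will be washed identically. Harvests will precede washout and follow it at 15, 30, 60, 90, 120 and 240 minutes.
2. Each well will be solubilized in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS containing protease inhibitors, with a portion retained for protein determination.
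3. A 10 µL aliquot will be vortexed with 100 µL mixed micelles (1.8 mM cholesterol, 11.1 mM phosphatidylcholine, 9.3 mM taurocholate) and iced for five minutes.
4. Reactions will receive about 10 nmol albumin-complexed radiolabeled oleoyl-CoA and run for exactly ten minutes at 37°C with shaking.
5. Chloroform:methanol (2:1) with 50 µg cholesteryl oleate carrier will stop and extract each reaction. The ester will be counted after TLC in petroleum ether:diethyl ether:acetic acid (90:10:1).
6. Activity will equal blank-subtracted dpm divided by the product of dpm per pmol, minutes and milligrams of protein assayed.

We define recovery as the first time activity reaches and stays at or above 90% of time-matched vehicle. That time will be subtracted from the time autophagy returns to baseline.

Acceptance requires linearity with time and protein, plus dose-dependent inhibition in cells harvested without washout. Inhibition can survive solubilization, but this is not established for every compound. Any overshoot will prompt checks of cholesterol saturation and enzyme abundance. The existing oleate data will be reported separately as cellular esterification flux.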